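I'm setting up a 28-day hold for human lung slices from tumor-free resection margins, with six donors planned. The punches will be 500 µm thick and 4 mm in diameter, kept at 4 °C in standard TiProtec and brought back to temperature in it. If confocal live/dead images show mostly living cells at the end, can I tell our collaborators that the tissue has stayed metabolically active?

A verdict from those images could pass tissue that has lost most of its metabolic activity, because staining reports esterases and membrane integrity. In human lung slices stored and rewarmed your way, TiProtec's iron chelators lower Alamar Blue activity roughly fivefold. Without them, expect to keep about half of fresh activity.

Take an Alamar Blue baseline after an overnight rest, then store in TiProtec lacking both deferoxamine and LK 614. On day 28, rewarm in that solution for 3 h at 37 °C, repeat the assay, and send your collaborators the blank-corrected fraction of baseline with the images.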